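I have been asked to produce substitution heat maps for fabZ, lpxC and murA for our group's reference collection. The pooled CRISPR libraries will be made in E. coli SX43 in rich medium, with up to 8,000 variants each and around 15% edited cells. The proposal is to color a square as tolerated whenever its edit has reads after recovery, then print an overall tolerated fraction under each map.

If I color the maps at recovery, some squares will stand for edits that are about to vanish. The fractions will be higher than later ones, and by different margins, with fabZ expected to lose the most. One correction factor would not serve all three.

What I need is the same additional growth for everyone, about 15 generations, when the losses have mostly tapered off. I'll sequence the recovery cells, expand overnight for generation zero, and split each pool three ways. I'll hold OD600 to 0.5 or less, carry over at least 4 × 10^7 cells, and total log2(final OD/starting OD), sampling at 5, 10 and 15.

Then I'll count chromosomal reads bearing the substitution plus its silent edits, equalize reads per variant, and check my synonymous and lethal controls.

The legend must say "not detected" for blank squares, because some may be living slow growers. This timing is serviceable, but it isn't proven to give truer viability calls. I'll draw the maps from generation 15 and print detected over designed beneath each, with the change since recovery.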